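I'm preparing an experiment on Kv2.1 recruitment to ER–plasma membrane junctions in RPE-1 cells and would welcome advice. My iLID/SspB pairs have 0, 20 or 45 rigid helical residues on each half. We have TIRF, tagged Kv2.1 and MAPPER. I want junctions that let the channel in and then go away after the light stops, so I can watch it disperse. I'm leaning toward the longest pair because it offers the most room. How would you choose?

Use the shortest pair that demonstrably admits Kv2.1, because extra room costs reversibility. Lengthening the helices makes junctions develop faster and expand into islands, which then break up more slowly and leave a larger remnant. You might expect a long tether to dilute its binding partners and let go sooner, but it is the likeliest to linger and confound your dispersal measurement.

1. Work out the spacing. Add 0.15 nm per helical residue on both halves to about 9 nm for the spacerless pair. Your estimates are about 9, 15 and 23 nm.
2. Hold expression and illumination constant. Overexpression inflates junction size, while stronger light raises their number and hastens both their appearance and their loss.
3. Apply a top-hat filter and Otsu threshold to the plasma membrane half, since ER features masquerade as puncta. Discard intracellular spots present beforehand. Measure area fraction, mean size and density, as TIRF intensity is also affected by spacing.
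4. Describe growth with A(t) = A₀ + ΔA(1 − exp(−k_on·t)), where A₀ is the resting area fraction.
5. Switch to non-activating wavelengths for recovery. Expect a half-time of several minutes even without helices, and record long enough to see the longest pair level off stably.
6. Fit A(t) = P + (A_peak − P)exp(−k_off·t) with a free plateau P. Tabulate ln2/k for both phases and the residual, (P − A₀)/(A_peak − A₀). The ranking should survive peak normalization.
7. Test entry using tagged Kv2.1. Expect it to be largely shut out of narrow gaps and to enter the widest readily. MAPPER marks all these spacings, so it cannot settle the question.

If only the longest pair admits the channel, analyze dispersal against the junction area remaining, and confirm baseline before stimulating again. The evidence spans few lengths, the gaps are estimates and the mechanism is unsettled, so let your own fits set the waiting time.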